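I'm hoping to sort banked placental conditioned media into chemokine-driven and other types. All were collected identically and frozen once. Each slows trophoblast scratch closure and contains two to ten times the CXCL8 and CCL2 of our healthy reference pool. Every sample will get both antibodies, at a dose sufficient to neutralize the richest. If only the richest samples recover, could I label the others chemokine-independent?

Uneven storage would be most people's worry, but your samples share one handling history. The difficulty is that one amount of blocker, applied to unequal loads, leaves unequal remainders. Where cells do best with a moderate signal, some samples may land near that optimum and others well below it.

Your richest media might retain enough chemokine to support movement while the milder ones are stripped. You would then create two biological classes out of a dosing difference.

Those labels wouldn't be safe, because trophoblast migration probably requires baseline CXCL8 and CCL2 as well as suffering from an excess. Aim to bring each sample back to the reference level. Rank them by 1 − reference/sample concentration, treating this as an untested guide that doesn't convert into an antibody dose. Then titrate in the scratch assay, in steps of twofold or less, perhaps from 0.125 to 2 µg/mL. Test the antibodies separately and combined, in both sample and reference medium, with matched isotype. If a dose slows the reference and fails to rescue a sample, try lower and intermediate doses before assigning that sample to other mediators.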